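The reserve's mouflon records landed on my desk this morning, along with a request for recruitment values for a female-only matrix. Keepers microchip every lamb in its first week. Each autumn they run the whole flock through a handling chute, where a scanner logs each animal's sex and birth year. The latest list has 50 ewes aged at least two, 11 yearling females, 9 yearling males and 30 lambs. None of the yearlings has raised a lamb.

If these sheep had been aged by eye, I'd worry about yearlings of both sexes hiding among the ewes. I would then pool all yearlings into the denominator and apply the ratio twice to yearling females. But the chips give exact ages, so ordinary lambs per adult ewe is right.

That gives 30/50 = 0.60, or 0.30 daughters per ewe. Holding that rate for next autumn, my lamb, yearling and adult entries are [0, 0.30 × yearling survival, 0.30 × adult survival]. I'll use them as they stand.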